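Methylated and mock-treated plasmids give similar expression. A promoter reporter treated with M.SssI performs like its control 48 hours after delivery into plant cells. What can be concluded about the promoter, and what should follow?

You can conclude only that methylating the plasmid in vitro did not measurably change expression in this assay. The promoter could still be sensitive to methylation. M.SssI modifies only CG sites, whereas plants also methylate CHG and CHH, and a transient plasmid may not acquire repressive chromatin within 48 hours.

I would follow up in this order:

1. Confirm that methylation was complete. The treated plasmid should resist HpaII but be cut by MspI, while both should cut the mock. If protection is partial, repeat with fresh SAM, usually 160 micromolar, and replenish it after two to four hours.
2. Count the CG sites near the transcription start and known regulatory elements. If there are few, M.SssI was a weak test.
3. Repeat with five- to tenfold less reporter, an unmethylated normaliser and, ideally, a promoter known to respond to CG methylation. Use at least three independent deliveries.
4. Bisulfite sequence both treated and mock DNA recovered at harvest to check that they still differ, remembering that much of it may never have reached a nucleus.

Deliver the DNA directly, by protoplast transfection or bombardment, because replication in Agrobacterium would erase the methylation.

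If there is still no effect, test an integrated reporter using a promoter hairpin or dCas9-DRM2 to include non-CG methylation. If you pilot this by agroinfiltrating N. benthamiana, also test the demethylase fusion dCas9-TET1 against its dead version, one guide at a time. The leaf may methylate the promoter itself and mask further methylation, though this is uncertain, so check by bisulfite sequencing. If added methylation represses the reporter, methylate the promoter alone and ligate it into an unmethylated backbone to locate the effect.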